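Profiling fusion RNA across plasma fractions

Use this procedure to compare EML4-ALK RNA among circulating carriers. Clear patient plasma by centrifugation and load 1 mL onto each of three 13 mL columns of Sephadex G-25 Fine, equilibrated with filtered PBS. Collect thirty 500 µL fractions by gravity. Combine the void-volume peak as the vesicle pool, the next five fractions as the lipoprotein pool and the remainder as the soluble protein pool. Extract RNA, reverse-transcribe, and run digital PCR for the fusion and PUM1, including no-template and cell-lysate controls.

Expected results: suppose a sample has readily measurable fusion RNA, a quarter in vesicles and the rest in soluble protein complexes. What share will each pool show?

A size-exclusion resin separates only those species that differ in their access to its pores. Sephadex G-25 is a desalting resin with an exclusion limit of about 5 kDa for globular proteins. Vesicles, lipoproteins and RNA–protein complexes all far exceed this, so they elute together in the void volume, at roughly 4–5 mL on a 13 mL column.

The "vesicle" pool will therefore contain nearly 100% of the recovered fusion RNA, although only 25% is truly vesicular. The "lipoprotein" pool will show at most a small tail from that peak, and the "soluble protein" pool essentially none, since it holds mainly salts and small metabolites. PUM1 will also appear in the void, and the PCR controls can perform perfectly without revealing the failed separation.

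To compare carriers, use a large-pore resin such as Sepharose CL-2B. Assign pools by measuring CD9 or CD81, ApoB, ApoA-I and albumin across the fractions, allowing for some overlap between vesicles and the largest lipoproteins.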